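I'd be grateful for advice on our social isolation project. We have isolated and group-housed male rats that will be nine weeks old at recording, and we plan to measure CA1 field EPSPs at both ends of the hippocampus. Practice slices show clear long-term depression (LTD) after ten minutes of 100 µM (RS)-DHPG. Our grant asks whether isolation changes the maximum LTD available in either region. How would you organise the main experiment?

Extend your concentrations to 1 mM, and to 3 mM in dorsal slices. Your practice dose gives only about half the maximum, since the EC50 is roughly 120 µM dorsally and 70 µM ventrally. On that steep stretch of the curve, you cannot tell altered sensitivity from altered capacity.

1. Give each slice one ten-minute treatment with vehicle, 10, 30, 100, 300 or 1,000 µM, or the additional dorsal 3 mM. If resources permit just one concentration, make it 1 mM.

2. Budget about 3.7 mg per 20 mL at 1 mM. Make it fresh in saline and check the pH, because adding a 10 mM water stock would dilute your saline by a tenth.

3. Use one cutting method throughout, and take only the first four or so complete slices from each end. Both choices influence the size of LTD.

4. Obtain input/output curves from one to ten times threshold at baseline and 40 minutes after washout begins. Fit a straight line to EPSP slope versus fibre volley amplitude to allow for changing recruitment. Calculate LTD (%) = 100 × (1 − gradient after / gradient before).

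5. For each region and housing group, fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and the Hill slope h can vary. Test housing effects on the maximum and EC50 separately, using extra sum-of-squares F tests.

6. Accept a maximum only when the two highest doses agree and the fit pins down the plateau. If you also measure EPSP-to-spike potentiation, give it its own curve, as it may saturate earlier.

7. Check that volleys remain stable and that mGlu1 and mGlu5 antagonists together prevent the depression, since selectivity at millimolar levels is unestablished.

The guidance rests on sparse evidence from young adult males, with GABA-A and NMDA receptors blocked. Recheck the plateau if you change the age, measure later or repeat applications.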